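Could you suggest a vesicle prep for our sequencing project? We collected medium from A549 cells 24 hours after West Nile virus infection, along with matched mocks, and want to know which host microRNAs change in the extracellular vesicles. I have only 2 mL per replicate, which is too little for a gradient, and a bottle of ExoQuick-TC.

ExoQuick collects virions too, so exploit their greater heat sensitivity first. Clarify the medium, add RNase A to 1 U/mL without detergent, then heat at 56°C for 1 hour. Virions open and their RNA is digested, while surviving vesicles protect theirs. Heat alone removes infectivity but leaves traces of viral RNA. Spin at 3,000 × g for 15 minutes at 4°C, precipitate the supernatant, and lyse the drained pellet in strong denaturant. Treat mocks identically. Evidence is limited, so first check spare medium by plaque assay, viral RT-PCR and host RT-qPCR, maintaining containment.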